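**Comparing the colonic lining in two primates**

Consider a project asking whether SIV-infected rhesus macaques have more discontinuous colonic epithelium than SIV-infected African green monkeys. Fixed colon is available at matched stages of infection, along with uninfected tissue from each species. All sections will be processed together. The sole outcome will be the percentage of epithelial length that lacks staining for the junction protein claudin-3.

Comparisons between these species can mislead when damage is inferred from the amount of lipopolysaccharide or myeloperoxidase in the colon. Certain captive adult male green monkeys show as much of both when uninfected as some chronically infected rhesus do, even though their epithelium is largely whole. A rhesus threshold for those stains can therefore mistake health for disease.

Neither stain enters the present outcome. The project asks about continuity and measures it directly, so the same procedure can be applied to both species.

1. Stain all sections for claudin-3 in one batch, with negative controls. Confirm that intact epithelium stains clearly in the uninfected tissue.
2. Code the slides so that the scorer knows neither species nor infection status.
3. Acquire 3–4 stitched composites at 100× from each animal, keeping the imaging settings fixed. Composites show long stretches of lining, which helps when breaks are patchy.
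4. Trace the total epithelial length, including the gaps, and then trace the portions without claudin-3. Apply the same rule for excluding folds and cutting tears to every slide.
5. Sum the lengths for each animal and calculate its score as 100 × unstained length ÷ total length.
6. Compare the groups with the animal as the unit of analysis, since composites from one colon are not independent. Show the uninfected values beside the infected ones, and give the difference between species with its confidence interval.

A higher score means that a greater share of the lining lacks continuous junctional staining. This is a structural result, which is exactly what the question calls for. The project should go ahead as designed and compare the two species directly on their traced percentages.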